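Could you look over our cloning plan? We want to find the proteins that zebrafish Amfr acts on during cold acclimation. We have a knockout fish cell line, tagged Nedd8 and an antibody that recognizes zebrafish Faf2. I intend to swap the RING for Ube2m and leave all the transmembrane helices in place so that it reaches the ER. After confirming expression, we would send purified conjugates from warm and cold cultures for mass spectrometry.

Add two short fusions, CUE alone and CUE through G2BR. A multipass ligase lacking only its RING can express well yet barely transfer Nedd8, whereas these cytosolic pieces can label even membrane-anchored substrates. Test all three in your knockout line with tagged Nedd8, against unfused Amfr. Blot for expression, total conjugates and modified Faf2. Start the temperature experiment only with constructs that increase both overall labeling and Faf2 modification, however unnatural they look. Support for this comes from mammalian AMFR alone, so your pilot must settle the choice in fish.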